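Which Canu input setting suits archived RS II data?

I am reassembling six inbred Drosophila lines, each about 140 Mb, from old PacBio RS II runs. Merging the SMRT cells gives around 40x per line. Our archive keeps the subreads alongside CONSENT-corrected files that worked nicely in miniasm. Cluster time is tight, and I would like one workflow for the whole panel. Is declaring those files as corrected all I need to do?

Use the subreads and declare them as raw. RS II reads are noisy PacBio reads, and your genomes are large enough for the shortcut to be costly. Letting CONSENT do Canu's correcting can reduce NGA50 by an order of magnitude or more and discard something like a third of the assembly, however nicely miniasm handled the same files.

To save cluster time, choose one complete line and run three pipelines: full Canu from subreads, miniasm from the CONSENT file, and miniasm from subreads followed by polishing. The third matters because correction sometimes fragments miniasm's output too. Don't pilot on a microbe or on simulated reads, since you could miss the problem or get the assemblers in the wrong order.

Compare NGA50, misassemblies and base accuracy, and see how close the total length and the length in contigs above 50 kb come to your expected size. There is little direct evidence across organisms, so this pilot is your check. Apply the best pipeline to the other five lines, and repeat the length checks on each.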